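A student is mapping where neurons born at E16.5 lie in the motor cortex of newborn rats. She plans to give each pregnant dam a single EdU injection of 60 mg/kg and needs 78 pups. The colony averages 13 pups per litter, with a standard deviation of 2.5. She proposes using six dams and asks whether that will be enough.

Dividing 78 by 13 probably overstates her yield, because that average comes from untreated mothers.

**Question 1. What should she change first, and why?**

She should reduce EdU to 25 mg/kg. It can harm cells as they keep dividing, so even one larger dose may mean fewer pups at term. At 10 to 25 mg/kg, neurons are clearly marked and litters are barely affected. Merely adding mothers wastes animals: if half the pups were lost, she would need about double.

**Question 2. How many dams does she then need?**

For roughly 95% assurance, n dams must satisfy n × m − 1.645 × 2.5 × √n ≥ 78, where m is 13 times the fraction of pups retained. Taking that fraction as one, six dams give about 68 and seven give about 80. She needs seven.

**Question 3. How can she check the plan?**

The threshold rests on limited evidence, so she should start with a few dams and compare live births with colony records. Small, strongly labeled litters call for moving toward 10 mg/kg.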